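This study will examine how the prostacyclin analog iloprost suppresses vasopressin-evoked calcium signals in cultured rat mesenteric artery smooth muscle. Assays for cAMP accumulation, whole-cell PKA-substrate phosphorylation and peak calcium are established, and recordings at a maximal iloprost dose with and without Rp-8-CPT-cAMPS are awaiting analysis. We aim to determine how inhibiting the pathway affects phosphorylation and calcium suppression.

We will estimate inhibition separately for each readout. Calcium suppression may require only one small, saturated PKA pool, whereas the blot sums many. Inferring the blot from calcium would then understate inhibition. Our primary prediction is that the antagonist will partly reduce iloprost-evoked phosphorylation even if maximal suppression is intact.

1. We will collect matched iloprost concentration curves for cAMP, phosphorylation and calcium suppression. Each downstream curve will be compared with the cAMP curve to assess its own reserve.

2. We will select an 8-Br-cAMP dose that matches iloprost-evoked phosphorylation and challenge both stimuli with 1 mM Rp-8-CPT-cAMPS. Inhibition will equal 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor). We anticipate nearly complete inhibition for the analog and partial inhibition for iloprost.

3. We will repeat this with ATP-competitive H89, since the ranking may reverse. Because H89 affects other kinases, we will confirm with the inhibitor peptide PKI and an inactive control. Delivery will be verified by blot, and we will express PKI virally if the permeant form is ineffective.

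4. We will fit full functional curves with each inhibitor and report the maximum and ΔpIC50, defined as control minus inhibited. The fold shift is 10^ΔpIC50. The antagonist may produce a few-fold shift that is invisible at saturation, whereas H89 and PKI may lower the maximum.

5. We will inhibit adenylyl cyclase at submaximal iloprost doses. If cAMP is well mixed and roughly proportional to dose, retaining a fraction f of synthesis should shift the curve by 1/f. No shift would suggest local saturation. To check for resistant cyclase, we will confirm that cAMP and phosphorylation fall, and test whether a receptor generating less cAMP is more vulnerable.

These expectations have a narrow evidence base, so we will estimate their sizes in independent cultures. Local cAMP concentrations will remain an inference.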